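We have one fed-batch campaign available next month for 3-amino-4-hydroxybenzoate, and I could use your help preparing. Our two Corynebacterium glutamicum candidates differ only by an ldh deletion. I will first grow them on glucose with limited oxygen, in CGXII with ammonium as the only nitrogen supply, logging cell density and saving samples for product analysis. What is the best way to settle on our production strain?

Most people would keep the faster grower, which here discards the better producer. In urea-free CGXII, the deletion strain grows poorly but reaches about 1.7 times its parent's titre. Adding urea improves its growth, letting it keep pace early in fed-batch. Nobody knows why.

Before the campaign, run replicates of both strains with and without urea, keeping aeration, agitation and volume equal. Assay titre too, because the evidence comes from one strain and urea's effect on production is unestablished. If growth improves and titre holds, take both into the same urea-containing fed-batch medium and choose on final titre and yield.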